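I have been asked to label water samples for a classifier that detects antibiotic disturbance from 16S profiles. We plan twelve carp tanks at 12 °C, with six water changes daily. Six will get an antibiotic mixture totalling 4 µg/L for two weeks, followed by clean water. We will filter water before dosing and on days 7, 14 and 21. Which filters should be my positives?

A hasty label sheet would call every treated filter after baseline disturbed, overstating the signal. At this dose the shift can take two weeks to become clear, and after a week of washout the water is hard to distinguish from controls, although individual taxa can stay depleted.

For each date, I will compare treated-to-control Bray–Curtis distances with control-to-control distances and check the affected taxa. Labelling by that divergence is worth trying first. Confirmed day-14 samples will be my positives, while days 7 and 21 stay out of training until checked.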